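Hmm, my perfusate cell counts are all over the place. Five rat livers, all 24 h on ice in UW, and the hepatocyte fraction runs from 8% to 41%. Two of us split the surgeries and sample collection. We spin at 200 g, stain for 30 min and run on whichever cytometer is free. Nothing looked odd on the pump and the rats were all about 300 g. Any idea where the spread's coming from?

My best bet is sample handling, especially how each of you collects it. Hepatocytes settle within minutes while leukocytes stay suspended, so the top and bottom of the same reservoir or tube can give very different fractions. Release also changes during the run: after 24 h on ice, the first effluent can be much richer in hepatocytes than later perfusate, so check that you're both collecting the same thing. Take the same volume from a well-mixed reservoir at the end of a fixed recirculation period, before any fresh flush, and resuspend just before every transfer and acquisition.

Next I'd suspect the cytometers, since large cells can fall off scale or be sampled differently between instruments. Stick to one, with saved settings, a shared gating template and 100 µm strainers. Your 200 g spin is fine, provided you match the time and aspirate gently.

The third candidate is surgery. A poorer flush leaves more blood cells, which lowers the hepatocyte percentage, while rough handling or longer warm ischemia sheds more hepatocytes. Agree on flush volume and pressure, and log the time to cold flush. Add counting beads and report cells per gram of liver, so other populations can't move your result.

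Start by sorting the five results by surgeon, sampler, collection time and cytometer, and checking the files for hepatocyte events fading over acquisition time, which suggests settling. Five livers will only give you a hint, so on the next one, each collect and process duplicate samples at the same time point, then run all four tubes on both machines. A gap between people points to handling, a gap between machines points to settings, and poor duplicates point to mixing. If everything agrees, look at the surgeries.

Also compare the fractions with ALT or LDH if you saved supernatant. If they track together, some of the spread is probably real injury. If flow stays noisy, fall back on counting the large cells in a hemocytometer, confirmed on a cytospin.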